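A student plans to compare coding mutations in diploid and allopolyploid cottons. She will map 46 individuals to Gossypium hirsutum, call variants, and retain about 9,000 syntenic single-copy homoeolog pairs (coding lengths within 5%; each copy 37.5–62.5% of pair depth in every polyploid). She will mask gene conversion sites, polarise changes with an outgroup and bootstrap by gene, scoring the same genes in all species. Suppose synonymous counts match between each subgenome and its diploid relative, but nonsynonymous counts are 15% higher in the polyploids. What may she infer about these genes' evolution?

I start from the fact that comparing nonsynonymous with synonymous changes was developed for clear orthologues in diploids. It relies on reads belonging to one locus and on each locus having its own history. Allopolyploid cotton could violate both conditions, but synteny, balanced depth and conversion masking largely restore them. Leftover homoeolog confusion would also raise synonymous counts, and those match.

I wonder next whether such strict filtering could create the difference. It would have to favour genes with extra amino acid changes specifically in polyploids, enough to give 15%, while leaving synonymous changes level. Yet the filters act on length, position and depth, and the same genes are scored in every species. If anything, discarding lost or truncated copies removes the most degenerate genes and understates the excess. That limits generalisation, but leaves the comparison sound.

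I think she may infer that these retained pairs have accumulated amino acid changes faster in the polyploids without a higher mutation rate, most plausibly through relaxed purifying selection. Buffering by the other homoeolog is the natural explanation, although a smaller effective population size could contribute. The counts alone establish neither adaptation nor reduced fitness, and the 15% applies to this gene set.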